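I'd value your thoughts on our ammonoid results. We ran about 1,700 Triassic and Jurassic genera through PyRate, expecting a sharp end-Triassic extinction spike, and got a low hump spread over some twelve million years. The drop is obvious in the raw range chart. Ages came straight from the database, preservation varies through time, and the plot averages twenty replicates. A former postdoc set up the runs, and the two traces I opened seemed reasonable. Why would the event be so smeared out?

My best bet is coarse occurrence ages. PyRate's input preparation draws each age uniformly between its bounds, so records labelled "Norian", "Rhaetian" or "Late Triassic" scatter last appearances over millions of years. A range chart drawn to interval boundaries stacks those same endings on one line, making the drop look sharp.

To check, tabulate the age ranges of the youngest records of genera that disappear during the hump, then plot all twenty replicates separately. These are the causes I'd consider, likeliest first:

- If the ranges are wide and the hump lies mostly before 201.4 Ma, suspect dating. Reassign records to ammonoid zones or substages on one timescale, drop those dated only to epoch, and use the Site column so that fossils from one collection share an age. Check any Triassic genera with ages spilling into the Jurassic.
- If replicates show sharp peaks in different places, averaging is creating the hump. Repeat one replicate with a different seed. Agreement points back to dating, while disagreement suggests poor mixing.
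- If mixing is poor, run longer or analyse just the Carnian to Sinemurian, ignoring rates at the edges. Two traces can't vouch for twenty runs, so look for effective sample sizes above 200 in each.
- If well-dated records still give a hump, inspect the postdoc's commands. Broad -fixShift bins or a large -min_dt can rule out a spike, and a -qShift bin spanning the boundary can blur extinction times. With the default sampler, I'd use -A 4 with -mG and stage-level preservation bins.
- If the postdoc used Gibbs sampling for speed, that lowers rate resolution, so extract the times with -ginput and estimate rates in LiteRate. Compare preservation rates across replicates first, since Gibbs with -mG can give stable traces without converging. If they differ greatly, rerun without -mG, at the cost of ignoring preservation differences among genera.

For the next attempt, run three to five replicates using only records dated to within about 5 million years, checking that this doesn't discard most of your Rhaetian material. If the ages can't be tightened, fix shifts at stage boundaries and report Rhaetian extinction, with per-capita rates from divDyn as a cross-check.

Some width may survive all this, because ammonoids really did decline through the late Norian and Rhaetian.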